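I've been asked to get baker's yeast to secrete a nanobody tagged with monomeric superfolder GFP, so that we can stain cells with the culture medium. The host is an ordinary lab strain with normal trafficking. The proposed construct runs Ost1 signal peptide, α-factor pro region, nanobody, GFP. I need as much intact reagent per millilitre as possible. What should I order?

The pro region sitting behind Ost1 is what catches my eye. For this GFP on its own in S. cerevisiae, that pairing secretes less than plain Ost1. The pro region chiefly helps GFP enter the endoplasmic reticulum, and Ost1 already achieves that, which makes sense if it delivers the chain while it is still being translated. A direct fusion also needs no Kex2 or Ste13 cleavage, so it may well leave a cleaner N-terminus on the nanobody.

The nanobody could change the ranking, though, and labs get different answers with these leaders. I'll make a few copy-matched clones each with plain Ost1, the proposed hybrid and the complete α-factor leader. An anti-GFP blot of medium and cells will show how much gets out and whether it is the right size. If yields are poor and I see green vacuoles, I'll try removing domain 1 of the sorting receptor Vps10.

I'm ordering all three, with the direct fusion first, and we'll stain with whichever gives the most correctly processed product.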